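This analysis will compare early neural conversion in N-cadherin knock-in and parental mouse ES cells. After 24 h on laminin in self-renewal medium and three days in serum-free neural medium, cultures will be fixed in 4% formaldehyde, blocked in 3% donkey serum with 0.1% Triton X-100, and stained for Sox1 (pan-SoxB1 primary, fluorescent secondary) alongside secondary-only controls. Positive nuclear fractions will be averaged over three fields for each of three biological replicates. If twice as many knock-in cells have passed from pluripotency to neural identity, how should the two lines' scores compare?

The two lines should score about the same, both high, even if twice as many knock-in cells have converted. A pan-SoxB1 antibody recognises Sox2 and Sox3 as well as Sox1. Sox2 is abundant in pluripotent cells and persists in neural progenitors, so nuclei will be positive before and after conversion. Any gap would mainly reflect cells that have lost SoxB1 expression, such as those taking non-neural fates. Secondary-only controls cannot reveal this, because the unwanted signal comes from the primary. We will therefore switch to a Sox1-specific antibody, confirm that undifferentiated ES cells are essentially negative, and compare the fractions of Sox1-positive, Oct4-negative nuclei across the three replicates.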